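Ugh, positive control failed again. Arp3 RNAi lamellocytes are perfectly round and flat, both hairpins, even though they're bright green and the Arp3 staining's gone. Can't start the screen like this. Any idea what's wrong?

Your knockdown worked, but Arp3 is the wrong positive control for these cells. Two hairpins, bright GFP and lost staining all argue against an RNAi failure. The familiar spiky Arp2/3 phenotype comes from cells that spread using lamellipodia, such as plasmatocytes and S2 cells. Lamellocytes stay round and flat when Arp2/3 or its activator WAVE is depleted. Switch to RNAi against the formin frl, Rac2 or Cdc42, which makes them star-shaped. Try two hairpins each beside luciferase RNAi, and keep the clearest.

If those also look normal, suspect timing. If your driver comes on only as lamellocytes differentiate, they may build their shape before the protein runs out. Use Tep4-Gal4 (Bloomington 76750), which is active in both progenitors and lamellocytes, and check that lamellocyte numbers hold. You can also raise the larvae at 29 degrees or add UAS-Dcr-2.

It is less likely that a little Arp3 below your detection limit is enough. If you want to check, treat control hemocytes with the Arp2/3 inhibitor CK-666 at about 100 micromolar, from bleeding through spreading, beside a DMSO well. Expect spiky plasmatocytes and round lamellocytes. If lamellocytes change too, the knockdown may be late or incomplete.

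While the new crosses grow, use cytochalasin D at around 5 micromolar for 30 minutes after spreading to show that you can detect a shape change. Your Arp3 staining already shows that RNAi works in these cells, so you can start once the drug control scores.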